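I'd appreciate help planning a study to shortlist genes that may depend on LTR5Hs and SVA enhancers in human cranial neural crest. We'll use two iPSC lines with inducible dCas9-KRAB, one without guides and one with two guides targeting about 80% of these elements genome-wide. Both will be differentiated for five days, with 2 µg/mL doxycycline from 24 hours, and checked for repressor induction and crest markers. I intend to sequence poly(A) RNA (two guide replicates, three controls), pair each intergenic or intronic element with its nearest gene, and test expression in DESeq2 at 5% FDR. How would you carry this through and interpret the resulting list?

Silencing an enhancer should lower its target's expression, so direction matters. Check sample clustering and crest markers, run DESeq2 on all expressed genes, and then intersect the results with your nearest-gene list, counting each gene once. Thousands of elements are targeted, so some downregulated genes will neighbour one by chance. Test whether decreases are enriched near guide-matched elements relative to genes of similar length and expression.

With one line per condition, guide effects are confounded with line differences, which the 5% FDR does not cover. The nearest gene is also not always the target, and KRAB heterochromatin in an intron or near a promoter can repress a gene without any enhancer being involved. These limits matter for claims about individual genes, but are tolerable in a shortlist. Two guide replicates will miss modest effects.

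Treat the significantly downregulated neighbours as candidates for LTR5Hs or SVA dependence. Rank them by effect size, distance and crest enhancer marks, then test the best by deleting the individual element in independent clones.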